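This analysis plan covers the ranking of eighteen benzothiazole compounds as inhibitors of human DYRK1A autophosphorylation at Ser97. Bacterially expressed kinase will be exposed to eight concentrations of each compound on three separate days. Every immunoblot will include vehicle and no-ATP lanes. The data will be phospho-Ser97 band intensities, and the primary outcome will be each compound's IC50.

Ser97 signal arises once, during folding, apparently after activation-loop tyrosine phosphorylation. Neither dephosphorylated mature kinase nor cold-expressed wild type gains it with ATP. We will therefore express Y319E in E. coli at 6 °C for 24 hours and purify it cold, so that temperature delays the reaction while glutamate mimics its prerequisite. Tyr321 will remain intact to avoid aggregation. Once an ATP-dependent gain is verified, we will fit four-parameter logistic curves to (compound − no ATP)/(vehicle − no ATP). Because this mutant probably models folding incompletely, hits will require confirmation on newly translated wild type.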